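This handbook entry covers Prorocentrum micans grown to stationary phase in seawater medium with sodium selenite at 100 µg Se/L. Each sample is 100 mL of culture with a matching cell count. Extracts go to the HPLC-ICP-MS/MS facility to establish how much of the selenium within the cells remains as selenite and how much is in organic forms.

1. Collect cells by centrifugation, because filtering can leave extra selenite.
2. Include 25 mM sodium phosphate in cold wash saline (0.6 M NaCl, 2.4 mM NaHCO₃, pH 7.5). Saline alone can leave surface selenite that passes for intracellular.
3. Resuspend and pellet three times in this solution, then snap-freeze. Repetition removes more selenite while largely sparing organic selenium.
4. Compare cell extracts after one, two and three washes, with and without phosphate, because clean rinses can conceal bound selenite. Look for selenite per cell flattening out while organic peaks hold.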